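A hasty reader, seeing a protein retrieve spliced RNA in the harsh detergent Empigen, concludes that the two must touch. Yet the exon junction complex clamps around RNA and withstands this detergent, so even an indirectly attached subunit brings the RNA down.

Likewise, digesting the protein sheets beneath tissues with collagenase ought to hide collagen IV from routine mass spectrometry. It remains prominent, probably because its resistant ends give easily detected peptides. In both cases, a treatment is credited with more destruction than it achieves.

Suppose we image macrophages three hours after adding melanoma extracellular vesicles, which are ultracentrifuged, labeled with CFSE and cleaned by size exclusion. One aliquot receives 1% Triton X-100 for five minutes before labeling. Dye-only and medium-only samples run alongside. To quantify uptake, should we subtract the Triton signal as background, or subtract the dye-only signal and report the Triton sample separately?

The first option trusts a treatment to erase whatever is detected. Triton stands where Empigen and collagenase stood, and dye-bearing particles are the possible survivors. CFSE marks protein and the column sorts by size, so neither requires a vesicle. Subtraction could therefore cancel real uptake.

Choose the second option. Brief Triton treatment can leave cellular fluorescence near the untreated level, even with low dye-only and medium-only controls. The evidence is limited, and whether resistant vesicles or protein aggregates are chiefly responsible is unknown. Compare both eluates by particle counting, fluorescence and electron microscopy. Dose equal volumes from equal starting material, and calculate the percentage remaining as 100 × (treated − dye-only) / (untreated − dye-only). If it stays high, report "cell-associated CFSE-labeled material".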